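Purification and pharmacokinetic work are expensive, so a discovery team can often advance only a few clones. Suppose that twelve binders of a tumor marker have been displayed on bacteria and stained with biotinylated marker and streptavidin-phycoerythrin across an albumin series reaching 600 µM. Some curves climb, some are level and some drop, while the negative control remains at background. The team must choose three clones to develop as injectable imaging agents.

Before ranking anything, repeat the full series with an unrelated binder of the marker that has no affinity for albumin. Plasma-like albumin can inflate the fluorescence of cells that bind target while leaving negative controls unchanged. Choosing the flattest curves could therefore advance clones whose partial inhibition happens to offset the inflation. The steepest climbs, meanwhile, do not demonstrate improved affinity.

Calculate S, the background-subtracted fluorescence divided by display, and then R = S(with albumin)/S(without). Score each clone as Q = R(clone)/R(reference). If the reference were to double, a level clone would score only one half.

Shortlist clones whose Q stays near one through the highest concentrations, and choose among them by independently measured affinity and stability. Hold back those with steadily declining Q, since albumin may compete with the marker in blood.

Do not let small differences decide. Support for the effect is limited, and the score is an unvalidated approximation that assumes equal proportional inflation. Match target occupancy where possible, and confirm the shortlist against a second reference before committing to purification.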